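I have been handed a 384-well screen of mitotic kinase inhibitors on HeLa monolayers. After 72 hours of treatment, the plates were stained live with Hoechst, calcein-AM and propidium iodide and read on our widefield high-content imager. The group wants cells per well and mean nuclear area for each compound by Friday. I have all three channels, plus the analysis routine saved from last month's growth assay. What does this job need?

First I must decide what counts as a cell. Drugs that disturb mitosis can fragment nuclei or leave cells without Hoechst signal, and propidium iodide may not flag them. A routine starting from nuclei would silently drop affected cells. I will outline bodies from calcein without nuclear seeds, add dead cells, and then assign DNA pieces to each body. For every well I will report total cells and the fractions with fragmented or undetectable nuclei. Mean nuclear area goes beside those fractions, since it describes only cells whose nuclei I can see.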